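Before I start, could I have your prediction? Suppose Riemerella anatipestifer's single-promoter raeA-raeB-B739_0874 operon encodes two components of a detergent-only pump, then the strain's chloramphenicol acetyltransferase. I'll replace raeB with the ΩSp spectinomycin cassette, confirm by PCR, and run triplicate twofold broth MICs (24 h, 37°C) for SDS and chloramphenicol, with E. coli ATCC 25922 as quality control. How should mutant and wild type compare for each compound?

Let's draw one promoter followed by raeA, raeB and the acetyltransferase gene. Cassette replacement gives a clean phenotype when the target stands alone, comes last, or leaves downstream genes with their own promoter. Here we have none of those conditions.

The Ω cassette carries transcription terminators and translation stops at both ends, so placing it in raeB should cut off B739_0874 as well. Could enough readthrough survive to preserve resistance? We would need near-normal enzyme output, which is unlikely with strong terminators and no second promoter. Neither the PCR nor the E. coli control would reveal the loss.

We should therefore expect the mutant to have lower MICs than wild type for both compounds. SDS falls because the pump is disabled, while chloramphenicol falls because its inactivating enzyme is no longer adequately expressed. Several twofold dilutions is a rough expectation for each, depending on the strain's other defences. The chloramphenicol shift would not show that RaeB exports it.

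To separate the effects, we can make an unmarked in-frame raeB deletion, which should change only the SDS MIC. Alternatively, supplying raeB to the Ω mutant should restore only SDS resistance, while expressing B739_0874 should restore chloramphenicol resistance.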